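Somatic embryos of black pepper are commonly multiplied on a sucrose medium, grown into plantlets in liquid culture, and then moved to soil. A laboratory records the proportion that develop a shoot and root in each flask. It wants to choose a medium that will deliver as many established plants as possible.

A plant must both form and survive, so yield equals conversion fraction times survival fraction. Flask counts omit the second factor, which depends on roots shaped by the conversion sugar. Sucrose makes weak taproots, and about half the plantlets may die. Glucose makes thick ones, and nearly all can establish. Therefore, at conversion only, replace all sucrose with 30 g/L glucose in hormone-free liquid Schenk and Hildebrandt medium, then pot directly. Evidence across varieties is limited, so confirm by following at least three flasks per sugar through hardening and comparing yields.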